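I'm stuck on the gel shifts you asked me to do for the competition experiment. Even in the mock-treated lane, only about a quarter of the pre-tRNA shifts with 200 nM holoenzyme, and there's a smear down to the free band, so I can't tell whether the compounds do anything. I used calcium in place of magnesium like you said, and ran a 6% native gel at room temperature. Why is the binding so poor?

The complex is most likely falling apart in the gel. A smear down to the free band suggests that RNA was bound at loading and let go during the run, so binding in the tube may be much better than a quarter. Keep the calcium, which supports binding while greatly slowing cleavage, and check these in order.

1. The gel conditions may be stripping the complex. Calcium needs to be in the gel and running buffer too, with no EDTA, so ordinary TBE won't do. Use Tris-acetate or Tris-HEPES with 5 to 10 mM CaCl2, prechill everything, and run at 4 °C and about 8 V/cm, just long enough to separate the bands. Load in 5% glycerol, with dye in a spare lane.

2. The enzyme may be poorly folded or assembled. Heat the P RNA without divalent metal, cool it, add 10 mM calcium and fold for 15 to 30 minutes at 37 to 50 °C. Add equimolar protein for 10 minutes at 37 °C, and refold the pre-tRNA separately. If an aliquot with magnesium and excess enzyme cleaves nearly all the substrate, the components are probably sound.

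3. Binding may be weak in your buffer. Try 10 and 20 mM calcium with 100 to 200 mM ammonium acetate, and keep pre-tRNA at a few nanomolar or less so that active enzyme is in excess.

For the next gel, leave out the compounds and titrate 0, 10, 30, 100, 300 and 1,000 nM holoenzyme under the cold, calcium-containing conditions. A sharp, stronger shift implicates the old gel, a low plateau suggests misfolded substrate, and a shift that keeps climbing suggests weak binding or little active enzyme.

Include 200 nM with and without vehicle, in case the mock treatment itself hurts. DMSO above about 1 to 2% can inhibit pre-tRNA cleavage by bacterial RNase P, though its effect on binding is uncertain. If it weakens your shift, use more concentrated stocks or dissolve the compounds in PEG 200, checking solubility and testing that vehicle the same way.

For the competition, choose an enzyme concentration giving 50 to 70% bound, since saturation hides competitors. If the smear persists, let's switch to fluorescence anisotropy, which needs no separation.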